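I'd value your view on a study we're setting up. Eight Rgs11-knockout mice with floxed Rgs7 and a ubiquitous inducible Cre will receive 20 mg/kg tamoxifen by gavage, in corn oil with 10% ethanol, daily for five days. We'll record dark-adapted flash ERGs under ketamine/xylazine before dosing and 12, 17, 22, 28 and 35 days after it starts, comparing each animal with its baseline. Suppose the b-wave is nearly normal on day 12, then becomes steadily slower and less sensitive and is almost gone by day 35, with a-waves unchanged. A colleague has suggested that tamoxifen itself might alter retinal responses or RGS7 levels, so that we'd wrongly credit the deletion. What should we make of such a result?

Let's start with what deletion predicts. RGS7 and RGS11 overlap in switching off the G protein in ON-bipolar cells. With RGS11 already absent, the b-wave should hold up while existing RGS7 lasts, then slow, lose sensitivity and fade as the protein runs down. The photoreceptor a-wave should be spared.

Now we give tamoxifen its turn. It affects oestrogen receptors, ion channels and lysosomes, and it can be retinotoxic, chiefly at high or prolonged exposure. Comparing with baseline doesn't formally separate those actions from deletion. But we are giving a modest dose for five days, and the response is nearly normal a week after the last one. To explain the result, tamoxifen would have to do almost nothing while its levels were highest, then nearly abolish ON-bipolar signalling weeks later as it cleared, without touching the a-wave. Direct suppression of RGS7 would likewise have to be profound and persist long after exposure. Both are unlikely. Cre activation can itself stress cells, but a ubiquitous Cre is a poor explanation for so severe and selective a defect.

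What about the duller steps? The corn oil and small amount of ethanol are long gone by day 12. Ketamine/xylazine can cool the mouse, dry the cornea and transiently cloud the lens, but it is also used at baseline. Cumulative optical damage or poor dark adaptation would affect the a-wave too, and that is unchanged.

We should read this as progressive failure of ON-bipolar signalling caused by loss of RGS7 on the RGS11-null background, with photoreceptor function preserved. A few tamoxifen-treated Cre-negative littermates and RGS7 staining would document that for your colleague, but we would expect normal b-waves in those controls and depleted RGS7 in the experimental mice.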